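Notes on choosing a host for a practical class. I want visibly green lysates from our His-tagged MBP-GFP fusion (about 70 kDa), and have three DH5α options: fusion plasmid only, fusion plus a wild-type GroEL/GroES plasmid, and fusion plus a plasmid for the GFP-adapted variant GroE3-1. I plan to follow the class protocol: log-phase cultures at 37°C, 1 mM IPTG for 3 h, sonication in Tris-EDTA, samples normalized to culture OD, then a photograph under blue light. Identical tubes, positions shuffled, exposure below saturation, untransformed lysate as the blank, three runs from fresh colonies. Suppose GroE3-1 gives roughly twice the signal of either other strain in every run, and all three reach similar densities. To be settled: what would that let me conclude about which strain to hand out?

My first hesitation is size. The GroEL/GroES cavity holds proteins up to roughly 60 kDa, so a 70 kDa fusion probably isn't enclosed in the usual way. The extra signal could come from assistance without enclosure, or from altered expression or degradation. That limits my explanation, but any of these routes gives the class a brighter tube.

Next I wonder about timing. GFP maturation takes tens of minutes to an hour or more, depending on the variant, against three hours of induction, so some protein will still be dark at harvest. It can keep maturing in aerated lysate, and Tris-EDTA won't harm it. For this to create a twofold gap, I would have to handle one strain very differently in all three runs, which is unlikely with parallel preparations.

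Could the signal saturate? At roughly 150 µg of protein per ml per OD unit, with folded fusion making up a few percent, a tenfold concentrated lysate would contain around 1 µM GFP. Its absorbance would be only about 0.05 or less over a centimetre, too little to matter, and self-absorption would shrink the gap anyway. Similar densities also mean that normalization isn't flattering a poorly growing strain.

I would hand out the GroE3-1 strain, because it gives about twice the fluorescence per unit of culture under the very protocol the students will use. I'd keep selection for both plasmids and glance at a tube under the classroom lamp, without claiming to have shown that the fusion folds inside the chaperonin.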